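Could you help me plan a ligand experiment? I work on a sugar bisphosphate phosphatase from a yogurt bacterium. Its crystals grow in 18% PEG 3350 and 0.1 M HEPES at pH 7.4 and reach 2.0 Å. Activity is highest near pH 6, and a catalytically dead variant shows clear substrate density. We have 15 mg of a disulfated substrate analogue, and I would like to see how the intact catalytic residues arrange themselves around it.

Spend a little compound finding the pH at which it binds best. Your variant and activity peak tell you about the substrate, whereas the analogue could be about a hundred times weaker at one pH than at another 2.5 units away. Added straight to your drops, it might give no density.

1. Run IC50 curves at roughly one-unit intervals from pH 7.4 to about 3.5, wherever activity permits. Use a single substrate concentration, [S], throughout. This step matters most, since support for the strategy is slim and your enzyme may behave differently.

2. Determine Km at those pH values too. For competitive inhibition, calculate Ki = IC50/(1 + [S]/Km). At soak concentration [L], regard [L]/([L] + Ki) as best-case occupancy, because salts and crystal contacts may interfere. If affinity is already high at 7.4, an ordinary soak will do.

3. Leave your growth recipe alone. Test spare crystals to find the most inhibitory pH at which they still diffract.

4. Prepare a new PEG solution at that pH with around 0.6 M of a suitable buffer. Weak buffer could be pulled off target by the compound or by HEPES arriving with the crystal.

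5. Dissolve the analogue close to its limit, warming the stock gently if it is stable, and confirm the final pH. Try 10–25 minutes of soaking first.

6. Cryoprotect by adding glycerol to the recipe while holding buffer, pH and analogue concentration steady. Returning to reservoir solution could undo the binding. If resolution drops, cut the exposure or use intermediate pH baths.

7. Calculate an omit map and look for both sulfates and the connecting sugar, using an asymmetric feature to tell the ends apart. A solitary tetrahedron suggests inorganic phosphate or sulfate. If the pocket is bare, reexamine pH before spending compound on extended soaks or cocrystallization.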